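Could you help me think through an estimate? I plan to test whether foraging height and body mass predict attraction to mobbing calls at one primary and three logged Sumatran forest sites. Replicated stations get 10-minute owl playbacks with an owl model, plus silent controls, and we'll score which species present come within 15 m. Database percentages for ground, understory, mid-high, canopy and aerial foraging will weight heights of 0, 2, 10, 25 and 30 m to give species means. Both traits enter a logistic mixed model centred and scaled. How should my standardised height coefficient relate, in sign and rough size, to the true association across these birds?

The readout records whether a species already present comes within 15 m. If height had no bearing on attraction, low foragers could still enter that zone more often by chance, giving a negative slope. The silent controls measure exactly this, so a height trend confined to playbacks cannot be ordinary traffic. Canopy birds must also travel farther, but descending 10 to 15 m takes seconds in a ten-minute trial. This mainly matters if the claim extends to distant interest as well as close approach.

The assumed heights may be too great for logged forest. However, centring and scaling cancels any uniform error: multiplying every height by 0.7 leaves the coefficient identical. Only relative spacing matters. Lowering the upper three strata to 8, 17 and 22 m, for example, would leave species scores almost perfectly correlated with the originals. Database percentages add some imprecision, but are unlikely to confuse ground birds with canopy birds often enough to reverse a real trend.

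The coefficient should therefore have the same sign and roughly the same size as the true association with close approach, perhaps slightly weakened by coarse trait values. It should be read against the silent controls and reported as the change in log odds per standard deviation of foraging height, at a given mass.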